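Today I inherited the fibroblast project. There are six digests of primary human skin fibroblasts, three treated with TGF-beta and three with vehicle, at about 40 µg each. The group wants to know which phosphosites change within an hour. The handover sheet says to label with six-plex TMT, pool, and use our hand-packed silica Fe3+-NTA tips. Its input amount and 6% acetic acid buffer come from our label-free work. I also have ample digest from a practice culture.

The order of operations worries me. If enrichment came first, I could leave the sheet alone. With TMT already attached, phosphopeptides may wash straight through at 6% acetic acid, and TiO2 leaks them as well. I would never notice from the results, since the eluate could be highly pure and the channels would all shrink in proportion. I need a milder load and a recovery figure from tagged material.

I will start by labeling, pooling and desalting practice digest. My new buffer will be 250 µL of glacial acetic acid topped up to 50 mL with water, which gives 0.5% and should read about pH 3.0. Acetonitrile stays out.

Half the practice pool gets this buffer for tip equilibration, dissolving and loading, while half gets the old one. Both charged tips then receive 1% trifluoroacetic acid in 80% acetonitrile, followed by 0.5% acetic acid, so the harsh treatment comes after binding. I will elute in 200 mM ammonium dihydrogen phosphate, desalt, and compare phosphopeptide counts, specificity and the precursor areas they share.

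I must keep every flow-through and wash. After drying and desalting, each tip's leftovers go through another enrichment at 0.5%. Calling a peptide's first area E and its rescued area F, I get recovery from E/(E+F). That will read high, because whatever never sticks is invisible. Since these cells are scarce, I will also get absolute recovery by spiking TMT-labeled standards before enrichment in one aliquot and after it in another.

Then I can budget: the input on the sheet, times unlabeled recovery, divided by labeled recovery. Starting from 25 µg per channel seems reasonable, but I have only 40 µg, so I need the answer before labeling the real digests.

Weaker competition from the acid might explain the benefit, though that is unproven, and 0.5% may not be the best possible concentration. I will put my own measured recovery on the revised sheet.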